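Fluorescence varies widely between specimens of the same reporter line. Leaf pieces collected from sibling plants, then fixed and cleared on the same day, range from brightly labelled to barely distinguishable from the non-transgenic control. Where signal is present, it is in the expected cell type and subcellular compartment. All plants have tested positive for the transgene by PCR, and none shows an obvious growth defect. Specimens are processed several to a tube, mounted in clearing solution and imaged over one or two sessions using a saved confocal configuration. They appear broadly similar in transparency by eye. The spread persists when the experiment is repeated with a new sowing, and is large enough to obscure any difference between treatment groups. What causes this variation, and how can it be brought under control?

The likeliest cause is a real difference in expression between siblings, through transgene dosage or silencing. A positive PCR doesn't distinguish one copy from several, or active from silent. Zygosity alone gives about a twofold difference, so nearly blank plants suggest silencing or several segregating insertions. Uneven fixation comes next, since pieces that float or clump fix poorly and can lose fluorescent protein while still clearing normally. Imaging depth and leaf age can add to either.

One experiment separates these. Take the same position on the same leaf from eight to ten plants, image a fresh section of each, and process three adjacent pieces in separate labelled tubes. If pieces from one plant agree and match the fresh ranking, the plants differ, which qPCR of the reporter transcript can confirm. If fresh sections are alike but cleared pieces scatter, processing is responsible. Bright cut edges with dim centres also indicate poor penetration.

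If the plants differ, measure copy number by qPCR or digital PCR, and select a single-copy homozygote whose progeny are uniformly bright. If variation persists among those, silencing is likely and another independent line is the best remedy.

If processing is responsible, cut equal strips about 2 mm wide and vacuum infiltrate them in fresh 4% paraformaldehyde with a little detergent until all sink. Sinking doesn't prove they're fixed, and the time needed can depend on the protein. In rice blades headed for ClearSee, 1.5 hours under cycled vacuum suits tdTomato, mClover3 needs the surface scraped first and three hours, and mNeonGreen is best imaged live. For other material, start at about an hour and test longer times against fresh tissue. Fix for a set time, then clear with rocking in at least 20 volumes of solution, on the same schedule for every tube.

In either case, image the same leaf face at the same depth, let the lasers warm up, and check a fluorescent reference slide each session, since saved settings don't guarantee constant power. Mix treatments across sessions and treat the plant as the replicate. Until you have a uniform line, measure each plant before treatment and express its response relative to that baseline. Avoid discarding dim specimens afterwards, which would bias the comparison.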